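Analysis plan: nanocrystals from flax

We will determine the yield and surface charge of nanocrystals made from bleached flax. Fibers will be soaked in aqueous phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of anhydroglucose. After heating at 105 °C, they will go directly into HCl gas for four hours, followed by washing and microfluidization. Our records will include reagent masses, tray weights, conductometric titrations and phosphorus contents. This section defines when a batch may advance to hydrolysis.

Batches will advance on the basis of their mass curves. Dryness and whiteness are inadequate criteria, because water leaves long before urea finishes decomposing. Undercured cellulose blackens almost instantly and permanently in HCl gas, even at room temperature.

We will weigh each tray periodically during ventilated heating and calculate R = sample mass / initial dry solids, excluding water of hydration from the denominator. A batch will qualify once R has passed its linear decline and nearly leveled off slightly above 1 − (urea mass / initial dry solids), or about 0.5. We will reserve 72 hours and stop at the plateau, since prolonged heating acidifies and browns the fibers.

Qualifying material will be blended and allowed to absorb about 6% moisture. Urea residues are the likely cause of blackening, but the tolerable amount is unknown and flax may need a different time. We will therefore expose a small portion first and return the remainder to the oven if that portion blackens.

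Yield and charge will be reported alongside final R, with titrations checked against elemental phosphorus.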